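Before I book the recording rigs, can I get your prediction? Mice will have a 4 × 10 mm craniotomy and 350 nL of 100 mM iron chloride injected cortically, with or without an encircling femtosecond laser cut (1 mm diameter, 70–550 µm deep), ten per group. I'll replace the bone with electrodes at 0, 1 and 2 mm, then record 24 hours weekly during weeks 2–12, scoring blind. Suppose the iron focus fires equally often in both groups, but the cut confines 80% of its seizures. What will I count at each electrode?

Consider what a neuron near the injection goes through. On the day of surgery it experiences exposure, a needle, an acidic iron load and, in one group, ablation about half a millimetre away. Over the next few days, swelling and acute irritability subside while iron-driven oxidative damage and gliosis build a lasting focus. By week two it is in the chronic state you want to record, and by your assumption it seizes equally often with or without the cut.

A neuron outside the ring has also experienced a large craniotomy and perhaps an electrode, so I would ask whether injury alone could start seizures that you then attribute to iron. To erase the contrast, those would have to occur nearly as often as the iron seizures, and preferentially in cut mice. That is unlikely, since surgical seizures are mostly early, the craniotomy and electrodes are shared, and the laser lesion is thin. Events starting outside the ring should also appear first at an outer electrode, so you can tally them separately.

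The outer electrodes might also pick up a confined seizure passively. The 1 mm electrode is only about 0.5 mm beyond the cut, so small, simultaneous copies are plausible there, but they should be much weaker than local recruitment and weaker still at 2 mm. They matter only if you score any deflection as spread.

I expect equal counts at 0 mm and about an 80% reduction at both outer electrodes. For every 100 focal seizures, uncut mice should show 100 at the focus and up to about 100 at 1 and 2 mm, while cut mice should show 100 at the focus and about 20 at each outer site. Any natural failure to spread will trim the 2 mm counts somewhat in both groups. I would book the rigs.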